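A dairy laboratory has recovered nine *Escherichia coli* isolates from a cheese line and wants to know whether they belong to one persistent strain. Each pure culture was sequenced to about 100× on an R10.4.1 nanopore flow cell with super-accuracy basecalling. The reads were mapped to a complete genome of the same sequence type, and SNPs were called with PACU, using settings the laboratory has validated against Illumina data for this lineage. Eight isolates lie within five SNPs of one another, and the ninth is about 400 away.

Before interpreting small distances, consider whether the software could have made them too small. This can happen when Clair3 is run with `--haploid_precise`. Clair3 sometimes labels a well-supported bacterial SNP as heterozygous, and that option then discards it. A site lost from every carrier never reaches the SNP table, so a second caller is needed to put it on the list.

These calls, however, came from PACU, which uses BCFtools. The reads never passed through Clair3, so there are no discarded Clair3 calls to recover. Mapping has also been validated for this lineage.

The analysis therefore proceeds as usual. Confirm that each isolate covers most of the reference, keep the validated filters, remove recombination where appropriate, and build the tree. Report the eight close isolates as a cluster consistent with one strain and the ninth as separate. Neither assignment is borderline, although a handful of SNPs says little about branching order within the cluster. Sampling dates and cleaning records will help distinguish persistence on the line from repeated introduction.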